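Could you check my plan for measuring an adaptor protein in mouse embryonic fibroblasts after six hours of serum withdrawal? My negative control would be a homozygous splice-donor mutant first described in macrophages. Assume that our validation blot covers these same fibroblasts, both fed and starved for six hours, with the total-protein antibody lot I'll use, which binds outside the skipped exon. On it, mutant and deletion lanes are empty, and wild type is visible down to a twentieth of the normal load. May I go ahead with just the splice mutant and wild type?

Go ahead with the splice mutant as your negative control, keeping the antibody, protein load and detection settings from your validation. You should expect its lanes to be blank.

Trouble arises when a donor mutant is trusted on the strength of a different sample or assay. A mouse allele reported as blank in macrophages can then turn out to give a band in fibroblasts, even without treatment. Your evidence, however, comes from the very cells, starvation period and antibody that you intend to use, with a working positive control. Many splice mutants are effectively null, and yours meets that standard for this experiment.

Run fed and starved cultures of both genotypes together, include your normal loading control, and quantify the wild-type signal within the linear range. In your methods, describe the protein as undetectable in the mutant, with a detection limit of about five per cent of wild type. A new antibody, cell type or treatment would call for another check. For the present work, proceed with the two lines you have chosen.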